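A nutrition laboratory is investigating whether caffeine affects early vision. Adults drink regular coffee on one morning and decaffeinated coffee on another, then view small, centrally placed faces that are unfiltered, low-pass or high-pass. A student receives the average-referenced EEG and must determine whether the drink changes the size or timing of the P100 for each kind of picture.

**1. Where should she measure, and why?**

She should use PO7 and PO8 for every picture type. The customary O1, Oz and O2 can all carry a negative wave for high-pass faces during the P100 period. Including them would pull down that condition's value and could create a misleading filter effect.

**2. How can she tell whether this applies to her recordings?**

Findings differ between setups, so she must examine the five electrodes, plus voltage maps at about 100 ms, for every combination of drink and picture. An electrode is usable when all six traces have a positive peak. One combined trace will not do, because the positive majority can swamp a reversed response.

**3. Which peak should she expect first or largest, and how should she score it?**

She should expect no particular order, as neither ranking is consistent across labs. She sets a single window, starting from 60 to 140 ms and continuing further if any peak lacks a margin. Within it, she notes the voltage and time of each participant's greatest local maximum, by condition and electrode, making sure the N170 follows. Drink, filter and hemisphere then serve as within-participant factors.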